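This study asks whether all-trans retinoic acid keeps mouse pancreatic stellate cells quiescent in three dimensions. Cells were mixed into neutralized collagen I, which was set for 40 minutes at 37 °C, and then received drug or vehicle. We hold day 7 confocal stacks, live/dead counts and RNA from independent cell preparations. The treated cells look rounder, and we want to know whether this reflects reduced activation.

We first considered whether embedding itself could explain the roundness. That concern arises in gels crosslinked with LAP and 405 nm light, where radicals are the likely cause of stellate cell death, and where two hours in 5 mM N-acetylcysteine followed by washout is a useful precaution. Our collagen assembled through neutralization and warming, with no radical chemistry. No pretreatment is needed, and the standard analysis applies.

1. We will compare live fractions between drug and vehicle, as for any compound that might be toxic.
2. We will measure circularity and process length in live cells, with treatment labels hidden.
3. We will normalize Acta2, Ctgf, Il6 and Lif expression to stable reference genes and report changes relative to vehicle.
4. We will average gels within each preparation and estimate paired differences with confidence intervals, treating the preparation as the replicate.

If viability is high in both arms and rounding accompanies lower activation markers, we will interpret it as a shift toward quiescence. If the markers are unchanged, we will report only a change in shape.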